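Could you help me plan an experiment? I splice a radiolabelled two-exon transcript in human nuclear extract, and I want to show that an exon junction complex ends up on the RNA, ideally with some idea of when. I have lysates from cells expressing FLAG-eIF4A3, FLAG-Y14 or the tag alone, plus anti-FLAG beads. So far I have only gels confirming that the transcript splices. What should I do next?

Run your pulldowns with and without 1% Empigen BB. With ATP, eIF4A3 closes around RNA and MAGOH–Y14 locks it shut. That assembly survives Empigen without crosslinking, so even Y14, which holds RNA indirectly, recovers spliced mRNA. Mild buffer alone can overstate deposition because it also preserves loose association of eIF4A3 with splicing complexes.

1. Prepare your normal substrate and a 3′ splice-site mutant that stalls before exon ligation. Make versions of both with a first exon of about 15 nucleotides, which lacks the deposition site 20–24 nucleotides upstream of the junction. Include an intronless RNA.
2. Add each lysate to nuclear extract, then splice for about two hours. The tagged subunits must be there from the start because they barely exchange later.
3. Split each reaction without crosslinking. Immunoprecipitate one half in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. For the other, add 1% Empigen during binding and every wash.
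4. Digest with proteinase K, extract the RNA and run it beside about 12% of the input.
5. For each species, calculate recovery as [(pulldown − tag-only background) ÷ input signal] × input fraction loaded.

Both baits should recover normal mRNA and stalled RNA with a full first exon in either buffer, since the resistant complex forms before ligation. Short-exon stalled RNA should appear only with eIF4A3 in mild buffer, marking recruitment without deposition. Short-exon mRNA and intronless RNA should remain near background throughout.

The supporting evidence is qualitative and comes from one substrate family in human extracts, so compare your two halves to measure any loss. Resistance shows stable assembly without proving that the bait touches RNA. Test mutants and later-joining factors such as BTZ or UPF3b separately.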